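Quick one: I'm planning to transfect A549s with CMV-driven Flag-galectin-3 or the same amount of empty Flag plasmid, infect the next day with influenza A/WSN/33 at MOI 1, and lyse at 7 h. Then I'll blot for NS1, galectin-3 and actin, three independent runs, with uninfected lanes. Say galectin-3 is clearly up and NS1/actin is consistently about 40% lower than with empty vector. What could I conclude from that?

My first thought is that plasmid DNA and transfection reagent can stress A549s and induce interferon, which could itself lower NS1. But both arms get the same amount of DNA in a matched backbone. To explain a repeated 40% drop, the galectin-3 preparation would have to be substantially more stimulatory than the empty one. With comparably clean preparations, that seems unlikely, so the shared stress mainly shifts the baseline for both.

I also wonder about coverage, since A549s transfect incompletely and the blot averages over all infected cells. That would dilute an effect, so the reduction in expressing cells may exceed 40%. Cell loss seems a poor explanation if the monolayers look alike at infection, especially after normalising to actin.

I'd conclude that galectin-3 overexpression reduces NS1 accumulation by about 40% at 7 hours in WSN-infected A549 cultures, consistent with inhibition of early infection. That is roughly one replication cycle, so the effect could lie in entry, viral RNA synthesis, translation or NS1 stability. I'd want a second viral protein and titres before claiming reduced replication, and a knockdown before assigning that role to endogenous galectin-3.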